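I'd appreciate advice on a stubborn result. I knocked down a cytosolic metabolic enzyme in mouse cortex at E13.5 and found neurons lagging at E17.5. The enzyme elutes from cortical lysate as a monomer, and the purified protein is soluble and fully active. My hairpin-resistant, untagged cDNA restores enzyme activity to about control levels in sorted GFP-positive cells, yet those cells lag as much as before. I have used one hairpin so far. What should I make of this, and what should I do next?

The leading explanation is that your hairpin is slowing neurons through something other than this enzyme.

A failed add-back can mislead when the target belongs to an obligate complex. The added subunit may then aggregate or sit idle for lack of its partner, and a fair rescue supplies both. Your enzyme, however, is a monomer in the tissue and is soluble and active by itself. You have also restored its activity in the relevant cells. There is no partner to supply, so the ordinary interpretation and controls apply.

1. Confirm that the cDNA's promoter turns on as early as the hairpin's and in the same cells. Normal activity at harvest could conceal an earlier gap.
2. Electroporate the cDNA with a non-targeting hairpin. This checks that the construct does not delay migration itself.
3. Make two new hairpins against separate regions of the transcript, and verify that they lower activity at least as far as the original. This is the most informative step.
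4. Run all three beside the non-targeting control, with equal total DNA and your existing four-day interval. Score the sections blind, use several litters, and treat each embryo as one replicate.
5. For any new hairpin that causes a lag, add the resistant cDNA alone over a small dose range, making sure it resists that hairpin. Compare the outcome with both knockdown and control.
6. If the new hairpins disagree, disrupt the gene by an independent approach such as CRISPR.

If the new hairpins deplete the enzyme and neurons migrate normally, retire the original and treat its phenotype as off-target. If they cause a lag that the cDNA corrects, the enzyme has a real role, and your first hairpin probably has an additional effect. Until then, do not attribute the migration defect to this gene.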